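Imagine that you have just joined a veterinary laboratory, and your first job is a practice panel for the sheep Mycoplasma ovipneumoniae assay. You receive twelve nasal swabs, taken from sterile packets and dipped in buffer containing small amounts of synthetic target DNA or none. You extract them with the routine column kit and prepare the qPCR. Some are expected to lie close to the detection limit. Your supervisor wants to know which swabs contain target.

Most people would load the eluate undiluted, and here they would be right. Swabs that have been inside a sheep's nose collect mucus, debris and host cells, and their extracts can be so inhibitory that a 1:10 dilution detects many more positives. These swabs have only touched buffer and synthetic DNA, so that source of inhibition is absent. Dilution would delay each signal by about 3.3 cycles and could erase the weakest. Run them neat with the usual controls, and report those showing specific amplification.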